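How can a working system give no response? The yeast complex CORVET ties membranes together, yet looks inactive on vesicles formulated for its less demanding relative, HOPS. It needs several times more of one signalling lipid, in a suitable lipid background.

Flow usually quietens contractions in short pieces of rat lymph vessel. At the same modest pressure gradients, healthy longer pieces rarely react, probably because their resistance leaves too little fluid drag on the wall. Both tests suit the easier responder.

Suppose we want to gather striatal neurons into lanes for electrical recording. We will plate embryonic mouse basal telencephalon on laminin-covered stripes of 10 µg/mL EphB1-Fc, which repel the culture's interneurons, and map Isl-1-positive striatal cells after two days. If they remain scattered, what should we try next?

Here too the strength comes from another responder, and anything with a higher threshold will stay silent. The interneurons correspond to HOPS or the short vessel, and the coating to the lipid or the drag. Abandoning the cue now would discard a usable method.

With EphB1-Fc, stopping striatal neurons takes more protein than repelling interneurons. Try 50 µg/mL, clustered with 80 µg/mL anti-human IgG, beside 10 µg/mL with 30 µg/mL antibody. Give each a matched Fc-only control and count the populations separately. Expect most striatal neurons to lie on the stronger stripes, while interneurons still avoid them.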